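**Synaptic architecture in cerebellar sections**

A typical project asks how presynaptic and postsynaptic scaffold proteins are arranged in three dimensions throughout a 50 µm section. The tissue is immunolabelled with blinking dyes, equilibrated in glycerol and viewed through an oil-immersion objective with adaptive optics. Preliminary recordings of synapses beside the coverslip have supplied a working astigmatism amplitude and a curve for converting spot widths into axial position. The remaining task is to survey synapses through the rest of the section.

Hold the calibration curve constant by raising the astigmatism with depth. An unchanged amplitude can lose axial encoding within tens of micrometres, as higher-order spherical aberration persists after correction and makes spots rounder. Deep synapses then appear flattened, and recalibration cannot recover the precision. For each depth, model the point spread function with the actual refractive indices, subtract the corrected modes and scan astigmatism amplitudes. Tabulate whichever best matches the surface curve, and add it after optimizing the mirror. Validate z with stage steps scaled for focal shift, because lateral sharpness is insufficient evidence.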